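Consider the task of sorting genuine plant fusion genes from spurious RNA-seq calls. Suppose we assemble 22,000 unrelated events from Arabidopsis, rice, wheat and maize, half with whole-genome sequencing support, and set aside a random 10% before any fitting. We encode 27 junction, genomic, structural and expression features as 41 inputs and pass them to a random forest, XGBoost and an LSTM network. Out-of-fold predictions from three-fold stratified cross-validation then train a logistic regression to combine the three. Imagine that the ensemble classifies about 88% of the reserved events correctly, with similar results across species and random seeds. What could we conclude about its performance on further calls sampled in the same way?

The natural reading is that the ensemble will classify about 88% of further calls correctly, against 50% for guessing. The reserved set contains 2,200 events, so the standard error is roughly 0.7 percentage points and the 95% interval runs from about 86.6% to 89.4%.

That estimate would be too optimistic if information about the reserved events had reached the models during training. Near-duplicate fusions falling on both sides of a random split could do this, letting the ensemble score well by recognising examples it had effectively seen. Here, however, the events are unrelated, and the test set was removed before any fitting. The logistic regression learns from out-of-fold predictions within the remaining data, so combining the models does not expose the test labels either. Agreement across species and seeds also argues against one easy species or one lucky run carrying the score.

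The straightforward reading therefore holds. On further calls sampled in the same balanced way from these four plants, we should expect about 88% to be correctly sorted by whether they have genomic support.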